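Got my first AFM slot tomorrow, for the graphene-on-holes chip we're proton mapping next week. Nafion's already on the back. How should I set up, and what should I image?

Use tapping mode in air, since contact mode can tear suspended graphene.

1. Mount the chip graphene side up, supported at its edges so nothing touches the Nafion. Avoid heat, solvents and vacuum.
2. Fit a soft tapping probe, around 2 to 5 N/m. Engage on supported graphene at about 80 to 90% of free amplitude.
3. Survey the array at 0.5 Hz, including a corner or flake edge you can find again.
4. Image each hole you plan to map at 512 pixels, saving height and phase. Look for tears, wrinkles, sagging and residue, and include an uncovered hole if available.
5. Trace wrinkles between holes and pick flat supported areas for blanks. A wrinkle reaching any hole might carry protons through water beneath it, so check for current there next week.

Note the humidity, because Nafion swelling can change the heights by next week. Take an optical photo and number the intact holes on it.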